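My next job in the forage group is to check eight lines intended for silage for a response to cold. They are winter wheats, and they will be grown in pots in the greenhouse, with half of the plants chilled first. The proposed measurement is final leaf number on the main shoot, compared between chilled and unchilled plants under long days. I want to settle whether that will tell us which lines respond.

A forage screen scored by leaves makes me think of timothy. In greenhouse clones of that grass, the final count usually stays almost level even when chilling brings heading far forward or makes it possible at all. With that material I would have to judge by heading, or I would miss real responses.

These lines are winter wheat, though, and leaf number is a valid measure in winter cereals. Vernalization makes the shoot apex switch to forming an ear sooner, so it produces fewer leaves first. Growing the crop for silage changes none of that, and I have no reason to redesign the assay.

I will tag each main shoot and mark its leaves as they appear, so that early ones are still counted after they wither. Chilled and unchilled plants will share the same long-day bench, and I will continue counting through the flag leaf. For each line I will subtract the chilled mean from the unchilled mean, and report a clear reduction as a vernalization response.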